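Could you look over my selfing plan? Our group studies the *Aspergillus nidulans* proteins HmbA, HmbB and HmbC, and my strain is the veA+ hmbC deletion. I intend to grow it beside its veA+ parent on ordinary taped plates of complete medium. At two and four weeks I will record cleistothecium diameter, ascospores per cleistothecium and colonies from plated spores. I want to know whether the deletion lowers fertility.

Your taped plates are suitable. The strain that would make me change them is an hmbB deletion, which gives only barren or undersized cleistothecia on standard plates and produces a few of normal size on deep, unsealed agar. You have the veA+ hmbC deletion, which already reaches normal size under tape, with spore counts close to wild type.

Pour triplicate plates for each strain from one batch of medium at your usual volume. Inoculate, tape and incubate them together in the dark at 37 °C. At each harvest, pick cleistothecia from matching positions and measure their diameters. Roll them clean on agar so that adhering conidia do not inflate your colony counts, then crush each in a known volume and count the ascospores.

Give the viability assay the most care, because this mutant's spores are less viable even though its fruiting bodies look normal. Spread known numbers at several dilutions, divide colonies by spores plated, and compare with the parent at the same age. Report size, yield and viability separately, and go ahead with the tape.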